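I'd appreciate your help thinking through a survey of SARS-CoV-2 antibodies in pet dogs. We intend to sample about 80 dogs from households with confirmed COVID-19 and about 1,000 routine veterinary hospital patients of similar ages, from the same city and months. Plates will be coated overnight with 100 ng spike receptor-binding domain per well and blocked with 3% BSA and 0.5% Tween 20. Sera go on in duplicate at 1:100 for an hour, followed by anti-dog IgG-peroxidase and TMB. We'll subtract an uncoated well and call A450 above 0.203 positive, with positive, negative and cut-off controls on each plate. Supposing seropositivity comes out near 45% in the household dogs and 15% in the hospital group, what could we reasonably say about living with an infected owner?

Starting in the dog, the IgG you collect reflects earlier exposures, including canine coronavirus and canine respiratory coronavirus. Could those antibodies stay on your plate? Cross-reactivity mainly involves conserved regions such as nucleocapsid and S2, whereas the receptor-binding domains of these viruses differ greatly from that of SARS-CoV-2. More importantly, cross-reaction would have to affect an extra 30 percentage points of household dogs to explain your gap. With similar ages, city and months, that is implausible.

On the plate, some IgG may stick to plastic or BSA and be counted by the conjugate. Your uncoated well, if blocked identically, removes most of that. Remaining false positives could form a noticeable part of the 15%, but they should occur in both groups and would tend to shrink the ratio. Neutralisation testing of a subset would help establish the absolute prevalence.

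Some infections will also be left out of the final count, because dogs sampled too early or responding weakly fall below the cut-off. Meanwhile, your hospital group will include some dogs with infected owners. Both effects are more likely to understate the household association than to create it.

You could reasonably say that dogs from COVID-19 households were about three times as likely to be seropositive, with a rough 95% interval of 2.3 to 4. Infection acquired from their owners is the likeliest explanation, although serology cannot establish the route in an individual dog. Describe the 15% as seropositivity among hospital patients of unknown exposure.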